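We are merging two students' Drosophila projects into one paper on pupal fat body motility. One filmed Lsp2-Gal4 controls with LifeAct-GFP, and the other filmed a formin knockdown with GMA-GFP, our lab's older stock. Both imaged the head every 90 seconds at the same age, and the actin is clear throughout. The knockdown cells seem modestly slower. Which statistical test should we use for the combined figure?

No test can separate the knockdown from the reporter in those data. GMA-GFP alone perturbs fat body speed, seemingly reducing it, and could account for your difference. Clear actin and years in the lab do not vouch for it, because it acts without the obvious bundles and rigid-looking mesh of Utrophin-GFP, which also slows these cells.

Refilm the knockdown with your controls' LifeAct-GFP insertion. That reporter causes no significant speed change under Lsp2-Gal4, although the evidence is limited to particular transgenes. To check yours, run three groups, all with driver and nuclear mCherry: no reporter, LifeAct, and LifeAct plus knockdown.

Aim for about 20 pupae apiece, filmed for three hours from 16 hours after puparium formation, keeping your region and interval. Compute length over duration for corrected nuclear tracks spanning at least 90 minutes, and treat each pupa's mean as one observation. LifeAct over no reporter, minus one, estimates bias. Knockdown over LifeAct, minus one, estimates your effect. Give confidence intervals for both, and verify normal waves in LifeAct controls by confocal.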